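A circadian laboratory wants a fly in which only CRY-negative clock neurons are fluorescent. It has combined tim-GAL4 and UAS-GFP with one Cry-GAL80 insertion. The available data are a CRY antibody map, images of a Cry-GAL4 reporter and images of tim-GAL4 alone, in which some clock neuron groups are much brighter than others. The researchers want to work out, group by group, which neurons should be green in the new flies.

Let a cell contain an amount A of GAL4, and let each of n GAL80 copies supply an amount B, in matching binding units. Assuming tight binding, free GAL4 is roughly max(0, A − nB). GFP appears when this exceeds some threshold T, so a labelled cell goes dark only if nB ≥ A − T.

Simple subtraction assumes that any B above zero suffices. However, CRY staining does not measure B, and a Cry-GAL4 reporter amplifies weak promoter activity. Both can therefore overpredict loss. This model is a plausible sketch, and its quantities have not been measured.

The procedure follows from the inequality:

1. Where CRY is undetectable, B is probably small, so predict retention.
2. Where CRY is present and A is moderate, provisionally predict loss.
3. Where A is largest, allow for escape despite CRY.
4. Most importantly, since A and B are unknown, image this exact genotype beside GAL80-free siblings. Identify cells with PER, PDF or CRY staining, and score projections too.
5. If unwanted cells persist, raise n and reimage.

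Changing the driver changes A, so the resulting list applies only to this pairing and dosage.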